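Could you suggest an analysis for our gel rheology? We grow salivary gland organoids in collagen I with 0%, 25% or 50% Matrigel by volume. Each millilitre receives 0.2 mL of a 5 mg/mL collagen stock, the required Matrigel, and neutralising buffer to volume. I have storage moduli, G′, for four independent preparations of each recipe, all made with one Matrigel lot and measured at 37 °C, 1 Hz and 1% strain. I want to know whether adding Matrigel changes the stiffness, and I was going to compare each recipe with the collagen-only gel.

Your comparison is the right one. Extra care is needed when Matrigel replaces part of a dilute collagen solution, because the collagen network then thins and loses connections, and blends can be softer than either pure gel. Every one of your recipes contains 1 mg/mL collagen. Matrigel replaces only buffer, so there is no collagen dilution to account for.

1. Confirm that G′ had levelled off in each run, and take the reading at the same time after loading.

2. Plot all twelve values against Matrigel percentage, counting each independent preparation as one replicate.

3. Run a one-way ANOVA, using log G′ if the spread grows with the mean. Use Dunnett's test to compare the 25% and 50% recipes with the collagen-only control.

4. Report each difference, or each ratio if you used logarithms, with its 95% confidence interval.

Read any difference as the effect of adding Matrigel at constant collagen concentration. Stiffening is possible in this design, and your existing control is the proper reference for detecting it.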